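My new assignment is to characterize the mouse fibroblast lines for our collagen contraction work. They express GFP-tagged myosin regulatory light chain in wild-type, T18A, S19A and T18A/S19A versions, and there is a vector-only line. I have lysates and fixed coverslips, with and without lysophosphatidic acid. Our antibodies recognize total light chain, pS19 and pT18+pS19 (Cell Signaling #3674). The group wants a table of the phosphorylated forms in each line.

I cannot fill in this table from antibody names. Losing S19 leaves T18 available to kinases such as Rho-kinase, and #3674 binds the resulting singly phosphorylated S19A on membranes. My working prediction is that wild type and S19A will be positive, while both constructs lacking T18 will be negative. That expectation comes from pig endothelial cells, so I need to test it with these cells and this stimulus. Poor T18 phosphorylation could leave S19A faint or blank.

An ordinary gel merges the forms, so I will separate them on a 10% gel containing 30 μM Phos-tag and 60 μM MnCl2. Before transfer, it gets 30 minutes in transfer buffer with 2 mM EDTA and 15 minutes without. I will probe replicate blots with all three antibodies, using GFP-tagged wild type as my mobility reference. If the S19A signal sits at the one-phosphate position, I will enter it as pT18 only.

The coverslips need their own validation. This antibody can barely stain S19A cells, just as it can look perfectly specific on native lysates, so dark cells would not show that T18 is unphosphorylated.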